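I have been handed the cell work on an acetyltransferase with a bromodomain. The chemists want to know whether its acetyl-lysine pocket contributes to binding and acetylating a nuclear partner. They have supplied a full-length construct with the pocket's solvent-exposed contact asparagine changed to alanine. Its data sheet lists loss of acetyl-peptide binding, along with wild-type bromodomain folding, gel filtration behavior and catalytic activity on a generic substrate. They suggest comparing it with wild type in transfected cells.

Is there any reason to distrust this mutant? I would worry if we had replaced a buried residue and meant to declare the whole domain necessary. A damaged domain can interfere with an enzyme that would manage without it, and in that case I would first remove just the domain and leave its linkers intact.

But this change is at an exposed ligand contact, and the data sheet shows that the fold and the enzyme are intact while pocket binding is gone. The chemists are also asking about that one pocket. Removing the bromodomain would take away all its other surfaces and answer their question less precisely. The supplied mutant is the right tool.

I will go ahead with wild type, the asparagine mutant, a catalytically inactive control and empty vector. After checking that expression is comparable, I will measure partner binding by co-immunoprecipitation and partner acetylation on a separate blot. A reduction would support a contribution from the pocket. No change would mean that the pocket is not needed under these conditions.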